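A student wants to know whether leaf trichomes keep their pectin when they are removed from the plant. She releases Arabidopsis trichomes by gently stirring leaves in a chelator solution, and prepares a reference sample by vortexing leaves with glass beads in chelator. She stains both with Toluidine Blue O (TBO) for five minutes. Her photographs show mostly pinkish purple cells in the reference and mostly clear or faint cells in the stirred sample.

**Question 1. How does this difference in color come about?**

A wall turns pinkish purple only if it contains acidic polysaccharides, such as pectin, and the dye has reached them. Bead vortexing probably damages the wall enough to admit TBO within five minutes. Gentle stirring probably leaves it more intact, so the dye enters slowly. This explanation is unproven, but stirred trichomes do color when given about an hour. Their early paleness therefore does not show that the chelator extracted their pectin.

**Question 2. How should she repeat the staining?**

The essential change is to give the stirred trichomes at least one hour in the dye. She should wash them into phosphate-buffered saline, transfer 20 µL with a cut tip, and add 20 µL of 0.02% (w/v) aqueous TBO, a conventional starting concentration. After incubation in the dark, she should rinse briefly if the background interferes and mount in water or buffer. Under bright field, she should count pinkish purple cells as positive and tally faint and clear cells separately.

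An hour works, but it is not an established minimum. Before the final scoring, she should stain aliquots for 5, 30, 60 and 120 minutes, then adopt one time at which the positive fraction has stopped rising in both preparations.

**Question 3. What would justify suspecting pectin loss?**

She needs a vortexed aliquot to show that the TBO works, and a stirred aliquot stained with Ruthenium Red, which colors trichomes evenly after either isolation. If that aliquot turns red while the TBO sample remains pale, pectin is present and the TBO conditions need adjusting. She should suspect depletion only if Ruthenium Red and prolonged TBO staining are both weak, and then confirm it chemically. Even strong color cannot exclude partial loss, and both of her samples were exposed to chelator.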